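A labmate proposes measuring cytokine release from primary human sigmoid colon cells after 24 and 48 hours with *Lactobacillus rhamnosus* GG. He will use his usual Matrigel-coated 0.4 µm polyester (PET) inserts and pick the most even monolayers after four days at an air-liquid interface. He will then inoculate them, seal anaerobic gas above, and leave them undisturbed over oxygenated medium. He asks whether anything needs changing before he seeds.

Replace the support with 8 µm PET bearing an anchored, dried collagen I film under the Matrigel. Picking the best aerobic sheets won't save the present plan. On 0.4 µm PET they acquire damaged patches when the gas goes anaerobic, and by his first time point most cells will be dead or detached.

To anchor the film, he should apply plasma for 5 minutes and 5% aqueous 3-aminopropyltriethoxysilane for an hour, wash, apply 1% glutaraldehyde for 30 minutes, and air-dry. Next he gels 200 µL of neutralized 1 mg/mL collagen I in a 12 mm mold (30 minutes, 37 °C), unmolds it, and dries it (at least 5 hours, 40 °C). The rinsed membrane is mounted on an oxygen-impermeable insert, disinfected, rinsed and coated with 1% Matrigel.

His bacteria-free controls need the film too, because this support alone lifts basal IL-8 roughly eightfold in aerobic interface culture. Reaching 48 hours requires washout and reinoculation after the first day, and brings more cell death. He should add that step and make 24 hours his primary endpoint.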